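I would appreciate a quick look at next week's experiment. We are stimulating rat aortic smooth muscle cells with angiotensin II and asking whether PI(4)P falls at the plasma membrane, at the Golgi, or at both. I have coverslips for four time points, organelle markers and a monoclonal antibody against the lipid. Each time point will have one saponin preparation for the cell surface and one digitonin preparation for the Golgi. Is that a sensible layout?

Yes, keep both preparations. Such a split becomes needless with recombinant SNAP-P4C, which reveals both pools and endosomes in cold saponin after warm paraformaldehyde and glutaraldehyde fixation. Your monoclonal is an antibody, so either detergent alone would leave one pool largely unseen.

Use your glutaraldehyde-containing fixative and saponin on ice for the surface, and paraformaldehyde followed by brief digitonin for the Golgi. Subtract background, measure within marker outlines, and normalize every time point to unstimulated cells processed identically. Report the results as two separate time courses.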